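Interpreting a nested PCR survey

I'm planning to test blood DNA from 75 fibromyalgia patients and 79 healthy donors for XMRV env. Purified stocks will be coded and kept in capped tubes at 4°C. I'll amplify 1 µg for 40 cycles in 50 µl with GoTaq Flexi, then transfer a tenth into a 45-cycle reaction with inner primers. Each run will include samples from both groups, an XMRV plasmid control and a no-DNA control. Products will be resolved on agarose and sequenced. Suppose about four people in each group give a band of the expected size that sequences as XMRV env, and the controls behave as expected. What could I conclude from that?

Sequencing establishes that the bands are XMRV-like env, which disposes of mispriming on human DNA. It does not establish where the template came from, and 85 nested cycles can detect a few molecules from any source.

The plasmid control does more than show that the reaction works: it manufactures the target in every run. A positive tube can hold roughly 10^11 to 10^12 copies in 50 µl, so a picolitre droplet carries thousands. Tubes are opened for the nested transfer and again for gel loading, spreading product to gloves, racks and pipettes. Caps protect the stocks only while closed, and handling them can move product inside, where it keeps well at 4°C. A contaminated stock then tests positive repeatedly, while the no-DNA control stays clean because it never shared that history. Even random contamination of 5% of reactions would leave ten blanks all clean about 60% of the time. Coding and mixed runs spread such events evenly between groups, giving just the pattern described.

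Reagents can also supply template through traces of mouse DNA, which carries many related proviruses per cell. Standard GoTaq Flexi has no mouse-derived hot-start antibody, so it is a weak suspect, but extraction materials go untested by the PCR blank. Either contamination route is more plausible than infection, since XMRV arose by recombination during tumour passage in mice and is not known to circulate in people.

About 5% positivity in each group would therefore show no association with fibromyalgia and would not demonstrate infection in anyone. The likeliest explanation is contamination by control plasmid or its products, possibly within the stocks. The sequences should be compared with the control, and positive stocks tested for vector backbone and mouse IAP DNA, although neither test detects amplicon carryover. The deciding check is fresh blood, extracted alongside blanks and amplified where the plasmid has never been handled. It will most likely be negative.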